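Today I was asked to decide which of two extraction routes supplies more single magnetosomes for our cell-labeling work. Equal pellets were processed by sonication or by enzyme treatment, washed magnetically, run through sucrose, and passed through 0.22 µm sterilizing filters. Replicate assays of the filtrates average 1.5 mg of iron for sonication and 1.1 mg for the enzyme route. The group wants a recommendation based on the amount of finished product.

The natural first move is to compare the iron totals. That would mislead me if whole bacteria remained, since they can survive magnetic washing and 60% sucrose with only about 25–45% of their iron in magnetite. They can make a route with poor lysis look more productive.

However, these samples were assayed after sterile filtration, which removes whole cells. Iron is therefore a reasonable measure of the finished magnetosomes, and I need no adjustment. Dividing 1.5 by 1.1 gives about 36% more product from sonication in this run, so I will recommend that route.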